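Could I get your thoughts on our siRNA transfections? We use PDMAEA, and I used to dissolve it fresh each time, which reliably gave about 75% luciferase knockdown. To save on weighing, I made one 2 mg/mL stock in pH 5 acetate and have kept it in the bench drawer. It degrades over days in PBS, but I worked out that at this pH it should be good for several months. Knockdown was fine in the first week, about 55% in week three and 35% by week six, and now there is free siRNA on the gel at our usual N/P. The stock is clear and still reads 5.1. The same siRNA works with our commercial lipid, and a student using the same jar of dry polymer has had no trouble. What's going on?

Your stock has almost certainly hydrolysed. PDMAEA sheds dimethylaminoethanol and leaves acrylic acid units behind, so each cleavage removes a positive charge and adds a negative one at working pH. Modest degradation therefore cuts your real N/P considerably, which explains the free siRNA and the steady decline. The products are soluble and the acetate holds the pH, so a clear stock reading 5.1 tells you little.

Acid does slow the reaction, but if you scaled the PBS rate by hydroxide concentration, you will have greatly overestimated the benefit. Going from pH 7.4 to 5 buys roughly tenfold, where that calculation gives 250-fold, possibly because neighbouring amines shape the ester's local environment. Loss is also fastest at the start, so expect a few percent within days at room temperature, even at pH 5.

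To confirm, run old and fresh solutions on one gel at N/P 1, 2, 5, 10 and 20. The old stock should need more polymer to retain the siRNA. For a number, add 10% D2O and take a water-suppressed proton NMR, looking for sharp dimethylaminoethanol peaks beside the broad polymer signals.

Replace the stock, since adding more won't restore the original polymer, and repeat any important experiments from after week one. To save weighing, dissolve one batch cold, adjust to pH 3 to 4, and freeze single-use aliquots at -80 °C. Thaw just before complexing, and compare with fresh polymer after a month. If those drift, freeze-dry the acidified aliquots and store them desiccated at -20 °C.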